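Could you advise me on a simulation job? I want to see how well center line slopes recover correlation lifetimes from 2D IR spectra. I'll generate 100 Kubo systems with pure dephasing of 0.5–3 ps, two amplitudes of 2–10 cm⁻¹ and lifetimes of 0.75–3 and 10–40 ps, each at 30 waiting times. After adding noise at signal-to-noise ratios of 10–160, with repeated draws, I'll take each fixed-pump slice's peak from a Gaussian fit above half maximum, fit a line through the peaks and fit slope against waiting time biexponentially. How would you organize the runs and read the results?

Each simulated oscillator is labelled at one frequency, then forgets it over a few picoseconds and again over tens. Sampling must catch both stages. At the weakest, fastest setting, amplitude times lifetime is only about 0.3 in angular units, so that component is motionally narrowed and contributes little slope. Poor recovery there is a real limit for the benchmark to reveal.

The slices need not be Gaussian, but a symmetric peak keeps its centre under a Gaussian fit. Skew is limited above half maximum, and a constant offset or proportional slope error leaves lifetimes unchanged. Only bias that varies with waiting time matters, and it should be small beside noise and biexponential uncertainty.

The plan is sound. Compute each system's spectra once, with waiting times dense below 3 ps and roughly logarithmic out to about 120 ps. Analyse them without noise first, then run seeded draws at ratios of 10, 20, 40, 80 and 160, keeping the pump window rule and noise definition fixed. Noiseless results against the inputs give method bias, and noisy results against noiseless ones give the cost of noise. Report median error, spread and failed fits for each lifetime. Expect recovery to improve with signal, and to be worst for weak, fast components with rapid dephasing.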